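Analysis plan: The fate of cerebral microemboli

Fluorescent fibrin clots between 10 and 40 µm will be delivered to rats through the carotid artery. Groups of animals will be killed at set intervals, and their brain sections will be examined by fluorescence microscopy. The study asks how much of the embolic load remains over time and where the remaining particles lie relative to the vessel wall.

The usual schedule follows mouse work and samples over about a week, but in rats it risks missing the whole process. Small fibrin clots can be undetectable in both vessels and parenchyma by 24 hours. We will plan for roughly zero recovery at one day.

1. We will pilot collection immediately after injection and at 1, 3, 6 and 24 hours. These times are reasonable but untested, and the evidence for rapid clearance is narrow enough that preparation may matter as well as species. The immediate group will confirm that clots arrive and that their label survives processing.

2. Every injection will include a known number of polystyrene beads in another color. The dose will be low, because beads cause occlusion and leakage. Injections sometimes fail, so animals with few or no beads will be excluded.

3. Both particles will be counted in the same sections. The fraction remaining equals (clots/beads at time t) divided by (clots/beads immediately after injection). Fragmentation can push this estimate upward.

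4. The main experiment will be scheduled at times when the pilot shows enough clots to score. This choice matters most, since no analysis can locate clots that have already gone.

5. Perfused vessels will be labeled with intravenous lectin, and basement membrane will be stained for laminin. Particles will be classed as within the lumen, outside the lumen but within laminin, or beyond laminin. Where none are found, we will report the amount of tissue searched and leave the proportions undefined.

6. Beads without fibrin, given a positive immediate group, will be read as supporting clearance by an unknown route. Distinguishing dissolution in the lumen from exit followed by degradation requires early or live imaging, or impaired fibrinolysis.

7. Extravasation over days will be measured with 15-25 µm beads on days one, three and seven. Those proportions will not be applied to fibrin.

Our conclusions will not extend to larger or lysis-resistant thrombi, or to cholesterol or calcified emboli.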